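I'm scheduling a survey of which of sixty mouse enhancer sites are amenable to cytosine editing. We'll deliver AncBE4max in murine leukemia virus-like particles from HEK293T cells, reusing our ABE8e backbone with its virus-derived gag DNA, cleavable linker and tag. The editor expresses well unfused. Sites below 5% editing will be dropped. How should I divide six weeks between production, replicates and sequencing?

All sixty decisions will hang on a fixed cutoff and a single construct, in which your enzyme is joined to an inherited leader. A cell has to translate the leader to reach the enzyme, so a poorly expressed leader can depress every measurement at once. Replication cannot expose an error that all the replicates share.

Your leader is Gag, and ABE8e may be quick enough to get by on little protein. With AncBE4max, usable enhancer sites could fall reproducibly below 5% and be discarded as resistant.

Gag's native coding sequence can limit packaging of an otherwise well-expressed editor. Humanizing it gives about twice as much AncBE4max, and severalfold more editing at the most responsive mouse sites. The evidence is narrow and most gains will be smaller, but even modest ones could move sites across your cutoff.

Spend the first two weeks obtaining that construct. Choose human codons, since the producers make the protein, and preserve the amino acids and the Gag-Pol helper. In week three, prepare both versions side by side, measure editor and p30 capsid by ELISA, and start dose curves at four sites. Choose the formulation in week four from matched-dose results paired by site. Then use the remaining fortnight for three independent preparations per guide and one pooled sequencing run.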